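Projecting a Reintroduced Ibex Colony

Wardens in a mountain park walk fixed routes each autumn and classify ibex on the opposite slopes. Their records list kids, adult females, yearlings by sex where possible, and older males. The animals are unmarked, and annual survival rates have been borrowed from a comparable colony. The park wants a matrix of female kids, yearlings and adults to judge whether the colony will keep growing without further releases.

At a distance, yearling ibex of either sex can resemble adult females. Some reach the yearling columns, while an unknown and variable share swells the adult female count. Kids per recorded female is then too low for use with adults alone. The remedy is to pool the confusable classes and reconstruct that pool in the model.

First, examine the records. With similar coverage, yearling females should number about half of the previous autumn's kids times their survival. Repeated zeros or shortfalls suggest misclassification, although this evidence is indirect and the bias differs among herds. Balanced yearling sexes offer little reassurance, since both can be misread.

Second, compute for each year:

R = kids / (recorded adult females + female, male and unsexed yearlings).

Third, apply R to the same classes in the model:

Female kids = 0.5 × R × (A + 2Y).

Here A and Y are adult and yearling females at the census when those kids are counted, and 0.5 is the female share of kids. This step matters most, because pooling alone deepens the dilution. Yearling females enter once for themselves and once for the males that the model lacks. No yearling breeding is implied.

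Fourth, align the timing. With annual survivals SK, SY and SA, and the following autumn's R, the top row is:

[2 × 0.5 × R × SK, 0.5 × R × SY, 0.5 × R × SA].

The kid column carries the doubling because its survivors are the next survey's yearlings.

Finally, test the arithmetic. An imaginary colony with 120 adult females, 20 yearlings of each sex and 64 kids has R = 0.40. Multiplying by adults gives only 48 kids, and adding yearling females once gives 56. Adding them twice returns all 64, of which 32 are female.

If independent data show that the routes encounter unequal numbers of male and female yearlings, replace 2 with one plus the yearling males per yearling female. Kids that wardens overlook remain uncorrected.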